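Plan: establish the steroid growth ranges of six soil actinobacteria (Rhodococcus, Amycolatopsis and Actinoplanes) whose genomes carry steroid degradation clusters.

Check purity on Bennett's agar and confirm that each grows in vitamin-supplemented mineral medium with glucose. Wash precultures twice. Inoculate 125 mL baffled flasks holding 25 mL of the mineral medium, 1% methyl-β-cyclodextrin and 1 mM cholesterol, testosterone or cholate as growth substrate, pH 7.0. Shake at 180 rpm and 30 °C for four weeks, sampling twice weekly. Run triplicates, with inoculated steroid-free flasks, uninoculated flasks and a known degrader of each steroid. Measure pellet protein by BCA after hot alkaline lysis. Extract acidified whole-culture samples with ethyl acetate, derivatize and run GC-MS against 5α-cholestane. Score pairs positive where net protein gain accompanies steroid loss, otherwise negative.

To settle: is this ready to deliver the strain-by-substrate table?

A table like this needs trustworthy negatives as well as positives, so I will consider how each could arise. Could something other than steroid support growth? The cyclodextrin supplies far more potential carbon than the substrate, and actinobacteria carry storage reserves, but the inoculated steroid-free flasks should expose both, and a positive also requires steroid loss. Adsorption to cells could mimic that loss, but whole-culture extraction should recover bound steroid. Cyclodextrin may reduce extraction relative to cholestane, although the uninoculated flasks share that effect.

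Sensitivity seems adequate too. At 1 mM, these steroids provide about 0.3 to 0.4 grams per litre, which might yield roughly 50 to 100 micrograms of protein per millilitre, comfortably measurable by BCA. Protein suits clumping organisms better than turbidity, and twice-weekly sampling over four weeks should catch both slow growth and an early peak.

Could a negative reflect delivery, given that every flask uses methyl-β-cyclodextrin? Different cell envelopes make that conceivable, but when it happens cannot be worked out from solubility. What is known comes from culturing a limited range of steroid degraders. Carrier requirements occur in actinobacteria on cholesterol and testosterone, which covers two thirds of this table. One strain may need tyloxapol where another needs cyclodextrin, and a strain that uses cholesterol unaided can need a carrier for the more soluble testosterone. Such requirements are not established for water-soluble cholate or for proteobacteria on testosterone, and no carrier makes up for missing enzymes.

I would therefore keep the cholate flasks as planned, but test 1 mM cholesterol and testosterone three ways: with 1% cyclodextrin, with a tolerated level of tyloxapol starting at 0.05%, and without carrier, each with matched controls. Reproducible protein gain with steroid loss in any one counts as growth, and a negative requires failure in all three.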